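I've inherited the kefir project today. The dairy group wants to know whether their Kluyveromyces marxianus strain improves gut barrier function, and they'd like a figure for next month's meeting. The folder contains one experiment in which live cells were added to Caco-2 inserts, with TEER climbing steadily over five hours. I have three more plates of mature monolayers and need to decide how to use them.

Repeating that curve would get me nowhere. Live yeast tend to lift TEER for six hours or so whatever the junctions are doing, so I could see the same climb over a barrier that is coming apart. The yeast layer may itself resist current, though that hasn't been proved. I have no valid way to subtract it, which means I need to measure what actually crosses the monolayer.

I'll use the electrodes to select sound inserts first. Then I'll set up medium alone, the kefir strain at 0.1 and 10 yeast per cell, and baker's yeast at matching doses. The evidence comes from only a few species, so this is my own check: if both yeasts raise resistance, and more so at the higher dose, the rise is probably nonspecific.

The deciding measurement will be Lucifer Yellow, added on top of every insert at 1 mg/mL at dosing. I'll read fluorescence underneath (F, exciting at 425 nm and collecting at 540 nm) straight away and each hour for a minimum of seven. The first plate will be a pilot to fix the endpoint, since dye gathers slowly and seeing nothing early would prove little.

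Untreated cells let some through too, so I'll plot 100 × (treated F(t) − F(0)) / (control F(t) − F(0)). Staying reliably below 100 would support the group's hope, while going reliably above would mean leakage.

Dead cells would also leak, so I need a death assay over the same hours. Parallel inserts will supply membrane-enriched extracts for ZO-1 and occludin blots at two, four and six hours, plus ZO-1 staining for gaps and broadened or zigzag borders. If dye and proteins agree against TEER, I'll believe them.

For secreted factors, I can use TEER on sterile filtrate, at addition and about 90 minutes on, against pH-matched medium.

Today I'll tell the group that resistance rose, as it does with yeast generally, and that we don't yet know about the junctions.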